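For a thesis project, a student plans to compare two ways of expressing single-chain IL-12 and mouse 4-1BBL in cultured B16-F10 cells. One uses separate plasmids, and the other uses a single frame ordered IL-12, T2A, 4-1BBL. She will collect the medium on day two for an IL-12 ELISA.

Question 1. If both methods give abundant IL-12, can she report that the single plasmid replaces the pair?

That report would wrongly credit the cells with displaying the ligand. In B16-F10 cultures, her order wipes out nearly all 4-1BBL surface staining while sparing IL-12 secretion.

Question 2. What should she do instead?

She should encode 4-1BBL first, keeping its anchor, omitting its stop codon and adding no signal peptide. T2A follows, then IL-12 with its signal peptide and a stop. At 48 hours she should stain intact cells and run the ELISA, beside separate plasmids and a negative control at equal total DNA. The ligand-positive percentage returns to about the separate-plasmid level, although interferon-gamma in spleen-cell co-culture is about sixfold lower.

Question 3. A classmate asks, "But why does the ligand go missing, and wouldn't she need to know that before recloning?"

The cause hasn't been pinned down. Perhaps IL-12's signal peptide upsets the ligand's insertion into the membrane, or perhaps that particular junction is faulty. The advice depends on neither guess, because reversing the order restores staining in these cells. She should reclone with 4-1BBL first and measure both products.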